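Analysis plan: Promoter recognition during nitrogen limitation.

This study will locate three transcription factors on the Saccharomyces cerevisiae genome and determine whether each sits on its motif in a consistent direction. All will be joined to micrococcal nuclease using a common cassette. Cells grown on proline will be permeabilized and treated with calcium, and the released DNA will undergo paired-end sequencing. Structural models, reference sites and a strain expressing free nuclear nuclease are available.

Eligible constructs. Primary analyses will use a hydrophilic linker of about 33 residues, mostly supplied by an intervening 3×FLAG tag. Reducing it to eight can eliminate cutting and need not improve resolution. Directionality will instead be sought by tagging the terminus closest to DNA. Because this default rests on few proteins, each fusion must show enrichment at reference sites over random regions.

Primary readout. Sites and orientation will come from the 30-second digest, with orientation restricted to motif matches at p < 0.001. Fragment ends will be scaled by genome size divided by mapped fragments, aligned by motif strand and averaged per base over 100 bp. The identically scaled free-nuclease profile will be subtracted.

Interpretation. Cleavage on one flank will indicate orientation. Cleavage on both will be recorded as unresolved and prompt tagging of the other end.

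Exploratory readout. Poor-motif peaks appearing at 20 minutes will require independent validation, as their meaning is disputed. Their DNA shape and distance to strong sites will be compared with those of random sites given the same motif search and alignment.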